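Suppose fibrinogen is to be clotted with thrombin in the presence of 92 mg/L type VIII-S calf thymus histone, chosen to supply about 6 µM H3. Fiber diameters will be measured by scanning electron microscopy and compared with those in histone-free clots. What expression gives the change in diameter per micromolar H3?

The weighed mass is the sum of several histones, principally H4 and H2 variants by tryptic LC-MS/MS, with H3 trailing. For an H3 mass share p, the dose is 92p/15.3, or about 6p µM, which falls short of 6.

Dividing the diameter change by 6p gives H3's effect only if the other histones contribute nothing. Diameters cannot reveal p either, since VIII-S can thicken or thin fibers.

Obtain p from a gel or immunoblot with known standards, verifying identities by LC-MS/MS. Describe a mixed lot as 92 mg/L mixed core histones, and derive the slope from clots made with pure H3.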